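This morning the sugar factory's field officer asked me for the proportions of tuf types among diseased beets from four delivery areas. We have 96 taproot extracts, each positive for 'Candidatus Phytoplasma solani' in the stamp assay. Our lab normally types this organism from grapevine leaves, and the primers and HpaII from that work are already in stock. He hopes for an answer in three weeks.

These extracts come from beet taproots, and that changes my shopping list. In this material our familiar Tuf1f/Tuf1r and fTufAy/rTufAy nest may amplify only a little over half of the positives. I need fusAF1, fusAF2 and tufBR1 on hand before starting.

After one standard run, all samples without a convincing 940 bp band will go from stock DNA into fusAF1/tufBR1, then into semi-nested fusAF2/tufBR1. Repeats can wait. I expect nearly complete coverage, but that expectation rests on limited regional experience, so I will count and report what each system contributes.

TaiI goes on the list too, since our HpaII routine would inflate the tuf-b share with any tuf-d present. I will incubate TaiI at 65°C and HpaII at 37°C in different tubes, then run 8% polyacrylamide gels with primer-matched standards for tuf-a, tuf-b and tuf-d. Sequencing representatives and random beets from every area will check my calls. The officer's table will show any remaining failures as partially genotyped infections.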